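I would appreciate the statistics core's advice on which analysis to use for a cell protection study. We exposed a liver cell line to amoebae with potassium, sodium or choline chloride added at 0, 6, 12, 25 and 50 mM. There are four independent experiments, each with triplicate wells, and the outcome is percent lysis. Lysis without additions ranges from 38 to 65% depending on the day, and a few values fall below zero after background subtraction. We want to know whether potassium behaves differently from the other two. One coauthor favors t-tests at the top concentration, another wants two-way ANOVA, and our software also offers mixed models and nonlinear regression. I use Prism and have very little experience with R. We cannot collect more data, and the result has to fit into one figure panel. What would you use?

I would use nonlinear regression in Prism and compare IC50s. Sodium and choline chloride can themselves block most amoebic killing at 50 mM, so t-tests there can hide potassium selectivity, which shows as protection at lower doses. This varies with cell type, so plot your liver cell curves first.

Average the triplicates, so n is 4. Keep the negative values, since setting them to zero biases the means. Express values as a percentage of that day's lysis without added salt.

Fit each salt in each experiment with the variable slope [Inhibitor] vs. response model, fixing Top at 100. If Bottom is poorly defined, share it across salts where plausible. Assuming all three salts were run in each experiment, compare log IC50s by repeated-measures one-way ANOVA and Dunnett's test, with potassium as the reference. Back-transform the differences into control/KCl IC50 ratios, and report 95% confidence intervals, adjusted P values and plateaus. Both ratios must be reliably above one to claim that potassium stands apart, and with four experiments, a nonsignificant result does not establish equivalence. Without a second potassium salt to confirm it, describe a shift as supporting selectivity.

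For the panel, plot normalized lysis against concentration, including zero, with three fitted curves and small points for individual experiments. Put the two ratios in the legend.

Four doses may not define an IC50, especially if KCl is already past halfway at 6 mM or a control stays flat. In that case, report it as below 6 or above 50 mM and use two-way repeated-measures ANOVA, leaving out the shared zero. In a Grouped table, enter concentrations as rows, salts as columns and experiments as four subcolumns, then select matching for both factors. Use the Geisser-Greenhouse correction and inspect the residual plot. The salt effect tests whether the salts differ on average, and the interaction tests whether those differences depend on dose. Run Dunnett's comparisons at each dose, since the curves may converge at the top. Settle that choice from the fits before looking at P values.

Prism's mixed model is the better choice if values are missing, but adds little with complete data.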